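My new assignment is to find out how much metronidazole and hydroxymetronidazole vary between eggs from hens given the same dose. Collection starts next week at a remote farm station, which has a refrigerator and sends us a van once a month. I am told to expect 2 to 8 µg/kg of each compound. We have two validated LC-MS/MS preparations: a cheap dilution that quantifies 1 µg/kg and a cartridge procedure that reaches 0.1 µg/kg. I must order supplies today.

Dilution looks adequate until I ask what will be left when the van arrives. A month at 4 °C takes away something like three fifths of the parent and three quarters of the metabolite. Adding labelled standards afterwards won't compensate.

My first request is therefore a −20 °C freezer at the station, with each egg homogenised and frozen in single-use portions on collection day. Both compounds should then survive the month, provided they travel frozen. This also stops differences in egg age from masquerading as differences between hens.

Without it, my weakest eggs could reach 2 × 0.40 = 0.8 µg/kg of metronidazole and 2 × 0.25 = 0.5 µg/kg of metabolite. I would order cartridges and calibrate in blank egg from 0.2 to 10 µg/kg, after confirming that our validation covers this.

Those factors have too little support for back-calculating results. I will have some early eggs couriered over, assay them, and retest stored replicates against fresh standards, dividing by the initial values. Each reported concentration will include its storage history.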